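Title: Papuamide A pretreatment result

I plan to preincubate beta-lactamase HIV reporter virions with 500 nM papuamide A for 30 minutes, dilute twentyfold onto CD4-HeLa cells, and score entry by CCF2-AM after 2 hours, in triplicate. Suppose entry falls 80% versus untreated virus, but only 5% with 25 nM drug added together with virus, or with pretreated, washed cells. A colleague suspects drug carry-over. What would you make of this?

Your colleague is right that dilution leaves the drug in the culture, so the question is how much that remainder can do. A twentyfold dilution of 500 nM gives 25 nM, exactly what you added in the simultaneous control. That control has the same total drug, cells and two-hour entry window, yet loses only 5% of entry. Carry-over would need to be far more effective than the same dose added directly to explain an 80% loss. The washed-cell result also argues against a lasting effect on the cells.

The exposure figures fit this. Pretreatment supplies 500 nM for 30 minutes, or 15,000 nM·min, while the culture adds at most 3,000 nM·min, and effectively less as virions enter and drug partitions into cells and serum proteins. A steep concentration dependence, plausible for a membrane-active peptide, would widen the gap further.

I also considered whether virions could concentrate this lipophilic drug and deliver it to the cells. At a rough 10^9 particles per mL, 500 nM provides about 300,000 molecules per virion, comparable to the number of envelope lipids, so substantial loading is possible. However, binding can only redistribute the same 25 nM total, and the cells offer much more membrane than the virions do. A general effect on cell entry or CCF2 loading is therefore unlikely. Drug that stays on a virion and blocks its fusion is itself an action on the virus.

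I would read this as a direct effect of papuamide A on the virions that persists for the assay after dilution, with free carry-over accounting for only about 5% inhibition. That assumes the untreated virus receives the same 30-minute incubation with vehicle. The result doesn't distinguish irreversible damage from tightly retained drug, and you would only need to repurify the virions if you wanted to pursue that distinction.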